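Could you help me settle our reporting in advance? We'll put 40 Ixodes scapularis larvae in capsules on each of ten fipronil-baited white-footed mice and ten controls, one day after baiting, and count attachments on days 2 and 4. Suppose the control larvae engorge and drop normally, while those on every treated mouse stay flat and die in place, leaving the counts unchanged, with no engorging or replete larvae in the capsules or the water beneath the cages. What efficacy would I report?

Most people would subtract the day 4 count from the day 2 count, find no completed feeding on the treated mice, and report 100%. For the outcome you describe, that is correct.

Subtraction gets into trouble when protection is incomplete. Some larvae then finish feeding on treated mice, the calculation misses a larger share of them than it does on controls, and efficacy comes out too high. Your challenge falls one day after baiting, and your treated mice would have no engorging or replete larvae anywhere while the controls fed normally. Under those conditions, subtraction and a count of replete larvae give the same answer.

Here is how I would proceed.

1. Apply the 40 larvae per mouse as planned, keeping each animal over its own water so that every observation belongs to a known host.
2. Examine the capsules under the microscope on days 2 and 4. Record how many larvae are attached, and whether they are flat, engorging or dead. The microscope is the right instrument for those observations.
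3. Look through the water twice a day through day 4, continuing for any mouse that still has live larvae feeding. This documents both normal feeding on controls and its absence on treated animals.
4. Work out day 2 minus day 4 for each mouse, and tabulate the results individually.
5. Take the control mean minus the treated mean, divide by the control mean, and multiply by 100. With a treated mean of zero, any undercount among the controls leaves the answer unchanged.
6. Report 100% control of larval feeding at one day after baiting, stating that the controls fed normally and that no treated mouse yielded an engorging or replete larva.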